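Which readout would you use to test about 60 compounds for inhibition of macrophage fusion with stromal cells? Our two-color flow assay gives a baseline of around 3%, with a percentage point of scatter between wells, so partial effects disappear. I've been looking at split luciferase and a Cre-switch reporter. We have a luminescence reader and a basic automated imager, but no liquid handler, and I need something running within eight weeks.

I'd use split luciferase, with one half in each cell type. It reads the whole well, needs no harvesting and largely ignores the doublets and engulfed material that may make up some of your 3%. Dual split protein reporters (DSP1-7 and DSP8-11) restore both Renilla and GFP, so you can check the signal on your imager.

1. In weeks one to three, make stable lentiviral pools and skip cloning. Test both orientations, since macrophages often express transgenes poorly.
2. In weeks four and five, optimize in white 96-well plates. Start with 10,000 of each cell type per well and read at 24, 48 and 72 hours with a live-cell substrate such as EnduRen. Use each line alone for background and a brief PEG treatment to confirm complementation. If fusion stays low, try serum-free DMEM with 1% BSA for up to five days after overnight attachment. Serum withdrawal promotes rodent macrophage fusion with lymphatic endothelium but may not suit your cells, so check viability too.
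3. In week six, run half a plate of vehicle against half of a no-signal control, such as partners carrying the same reporter half. Aim for a CV below 15% and a Z' near 0.5.
4. In week seven, screen at 1 and 10 µM in triplicate with 0.1% DMSO throughout. That is about eight plates using the inner wells, which is manageable with a multichannel and a prediluted compound plate. Include at least six vehicle wells per plate.
5. In week eight, repeat the hits as dose responses and confirm by imaging.

Count nuclei on a parallel plate, because toxicity will look like inhibition. Also add each hit to already fused cells just before reading to catch luciferase inhibitors.

Cre is better if fusion accumulates over many days or the split signal is too faint, since the switch is permanent and amplifies each event. Use a lox-stop-lox luciferase and check for leakiness and Cre transfer in conditioned medium. I'd order both systems now.

If your macrophages are primary and resist transduction, or neither reporter works by week five, image your existing colors across whole wells with a nuclear stain and six replicates.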